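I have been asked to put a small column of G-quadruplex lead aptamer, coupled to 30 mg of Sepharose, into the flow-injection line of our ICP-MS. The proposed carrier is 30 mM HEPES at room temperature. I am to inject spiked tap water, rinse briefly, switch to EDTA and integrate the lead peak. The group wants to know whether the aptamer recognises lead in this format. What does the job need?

A quick run would credit the aptamer with a peak that ordinary DNA on Sepharose also gives. In dilute HEPES, control DNA retains lead, and cadmium and cobalt are not separated from it.

So I need a matching poly-T column and a different carrier, 5 mM MgCl₂ alone at pH 6.0. My own hunch is that magnesium fills the indiscriminate binding sites on the DNA and beads.

I will keep the carrier and samples at 4 °C, condition with 5 mL, inject 1 mL adjusted to that medium, and wash with five 1 mL portions. A brief rinse would blur the difference between the columns. For elution, I will program three 250 µL plugs of 1 mM EDTA, pH 6.0, at room temperature, stopping the pump for seven minutes on each to speed release.

Both columns get unspiked water and water with 30 ng each of lead and likely interferents, and I will measure every fraction. Copper will accompany lead. I will approve the setup if the aptamer returns about 70–80% of added lead, with control lead and the other interferents below about 15%.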